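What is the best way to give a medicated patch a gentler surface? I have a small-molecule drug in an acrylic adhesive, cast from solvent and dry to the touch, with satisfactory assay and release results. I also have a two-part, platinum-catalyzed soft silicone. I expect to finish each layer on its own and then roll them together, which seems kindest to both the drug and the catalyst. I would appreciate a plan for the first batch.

Your silicone would already be cured when it first touched the acrylic, and that is the weak point. A gel made to let go of skin can also let go of the matrix, remaining on the wearer. Cure it directly on the drug layer, where it can probably wet and anchor before setting.

That makes drying critical, and touch is an inadequate test. Try an hour at 80 °C, then confirm that the matrix is uniform and holds less than 1% solvent. Fix the cooled sheet flat, blend and degas the silicone at 1:1, and knife it on within about half an hour. Aim for 15–20 mg/cm², checked by weighing discs with and without the coating. Around 10 mg/cm², success depends on the process. Heat for 20 minutes at 80 °C or 10 minutes at 100 °C before adding the liner.

This advice rests on a single adhesive pairing, so start small. Peel samples from a test surface, and review dryness, coat weight and cure if anything smears or transfers. Repeat your assay and release measurements too. A drug that evaporates, degrades with heat or inhibits platinum needs its own trials.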